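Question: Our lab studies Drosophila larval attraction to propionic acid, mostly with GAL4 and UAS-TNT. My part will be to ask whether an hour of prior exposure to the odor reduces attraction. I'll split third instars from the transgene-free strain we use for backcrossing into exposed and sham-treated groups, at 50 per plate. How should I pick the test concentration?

Best answer: You're looking for reduced attraction, so check whether the animals used to set the dose represent everyone you'll test. If one group has an inherited handicap, it can masquerade as a treatment effect. Your labmates face this because active UAS-TNT can apparently blunt attraction without a driver, even at a dose that saturates wild type. They need a dose at which driverless active larvae respond normally, and comparisons with both those and inactive TNT.

That problem needs the active strain to be among the parents. Your larvae carry no transgene, and both groups come from one stock.

Just run an ordinary dose-response curve on untreated larvae of that strain. Pick a concentration giving clear attraction a little below the plateau, so that lost sensitivity can show, then assign larvae at random and test exposed and sham groups side by side.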